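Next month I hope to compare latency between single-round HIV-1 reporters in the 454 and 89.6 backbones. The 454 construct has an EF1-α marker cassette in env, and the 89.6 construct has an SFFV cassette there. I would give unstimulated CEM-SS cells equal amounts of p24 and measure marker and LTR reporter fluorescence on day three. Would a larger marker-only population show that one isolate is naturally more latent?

The silent fraction in a two-color assay reflects the reporter's construction and dose as well as the isolate. Both of your cassettes sit between the tat/rev coding exons, where they can deplete Tat and Rev and make proviruses artificially quiet. The 454 LTR does favor latency, but your proposed readout can't separate that from a cassette effect.

Since labs disagree in what they find, examine both constructs yourself. Transfect each in parallel with its own unmodified parent. Quantify spliced tat and rev RNA, combined and individually, by RT-qPCR against gag. Leave a construct alone if it resembles its parent. If it yields much less, reposition the cassette downstream of the second coding exons and assay it again. Adding Tat is no shortcut, because it raises activity with either placement.

Equal p24 also doesn't ensure equal infection, and latency in unstimulated CEM-SS cells falls as inoculum climbs. Run serial dilutions and plot the active proportion of infected cells against the percentage infected. Judge which backbone is more latent from the gap between the curves at matched infection.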